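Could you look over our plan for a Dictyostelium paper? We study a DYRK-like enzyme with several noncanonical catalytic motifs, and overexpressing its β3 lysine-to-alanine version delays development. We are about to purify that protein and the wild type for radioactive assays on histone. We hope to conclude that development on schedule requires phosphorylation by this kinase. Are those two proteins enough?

I would make more, because your lysine mutant may still be a working enzyme. In a divergent DYRK, this substitution can preserve roughly half the activity and yet act as a strong dominant negative. Far weaker enzymes may cause no phenotype at all. The delay could therefore reflect partner binding or expression level. Little is known about how widespread this behaviour is, so test your protein directly.

1. Add a catalytic-aspartate mutant, an activation-loop tyrosine-to-phenylalanine mutant and changes at any atypical loop positions.

2. Find a reaction time over which wild-type histone labelling rises linearly. Run equal amounts of every protein together, including a mock purification, with enough repeats to see a twofold change.

3. Quantify one unsaturated image. Subtract the mock from every signal, then divide each mutant's value by the wild-type value.

4. Reserve the label "inactive" for well-behaved proteins close to background, and take your control from those.

5. Express the whole set in amoebae, and compare developmental timing with activity and expression before attributing the delay to lost catalysis.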